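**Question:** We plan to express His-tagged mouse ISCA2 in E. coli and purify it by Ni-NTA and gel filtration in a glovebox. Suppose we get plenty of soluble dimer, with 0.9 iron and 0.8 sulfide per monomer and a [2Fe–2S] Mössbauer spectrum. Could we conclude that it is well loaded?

**Best answer:** You would be relying on a single purification atmosphere, which misleads when that atmosphere loses or alters the protein. Mouse ISCA1, for unknown reasons, can precipitate anaerobically yet stay soluble and loaded in air. Labs differ on this, so anyone purifying that paralog should check both atmospheres, comparing spectra before yields.

Yours, however, is ISCA2, which purifies well anaerobically. You would have abundant soluble material, with its cluster identified and never exposed to air during purification.

So yes. Take the smaller of iron and sulfide per monomer as the occupancy, which gives about 80% of one cluster per dimer. Multiply moles of soluble monomer by 0.8 and halve that for your cluster yield. Go ahead in the glovebox.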